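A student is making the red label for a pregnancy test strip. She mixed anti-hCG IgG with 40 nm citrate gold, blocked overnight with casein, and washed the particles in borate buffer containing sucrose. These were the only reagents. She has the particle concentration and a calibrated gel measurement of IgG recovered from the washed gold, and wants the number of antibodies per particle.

Final loading equals what adsorbed minus what later left. Overnight backfilling with excess PEG-thiol can make that loss nearly total, probably because sulfur displaces protein from gold. A sulfur-terminated PEG linker then preserves about half the input. Labs report mixed results, so anyone backfilling should compare linked and unmodified antibody.

Here the blocker is casein, and no thiol reagent was added, so that loss term drops out. Ordinary adsorption is appropriate. She should divide the recovered IgG mass by 150,000 g/mol, then by the moles of particles sampled, and confirm binding on a strip.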